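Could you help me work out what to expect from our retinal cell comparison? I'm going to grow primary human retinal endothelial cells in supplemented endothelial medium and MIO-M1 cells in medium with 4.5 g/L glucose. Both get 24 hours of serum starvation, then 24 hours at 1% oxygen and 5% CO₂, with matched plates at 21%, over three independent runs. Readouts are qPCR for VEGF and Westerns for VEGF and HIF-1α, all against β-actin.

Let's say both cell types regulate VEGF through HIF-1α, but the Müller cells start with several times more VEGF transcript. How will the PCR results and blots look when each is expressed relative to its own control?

I start with the mechanism: at 1% oxygen, HIF-1α degradation slows, so the protein accumulates and drives VEGF transcription. Dividing by each cell type's own control then removes the baseline difference. If endothelial cells go from 1 to 4 units and Müller cells from 5 to 20, both plot as fourfold increases.

I wonder whether starvation followed by hypoxia could leave dying cultures. It would take substantial damage to obscure a severalfold induction, and both cell types rely heavily on glycolysis and generally tolerate a day at 1% oxygen. The primary endothelial cells may suffer some loss from serum withdrawal, but their controls share that treatment. Without obvious detachment, I would not expect death to explain the result.

I also consider that VEGF is secreted, so a lysate blot captures only the cell-associated portion. That can shrink the apparent protein response, but is unlikely to reverse it.

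I therefore expect both controls to sit at 1, with VEGF mRNA rising in both cell types, very roughly two- to tenfold. HIF-1α should go from faint to clearly stronger, provided the cells are lysed promptly, although a nearly invisible control band makes its fold change imprecise. VEGF protein should rise more modestly, with β-actin roughly steady. The normalized graphs may look much alike, though the folds need not match. The Müller cells' head start will show in their lower VEGF ΔCt, by about two cycles for a fourfold difference if actin is comparable, and perhaps in stronger bands on a shared blot.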